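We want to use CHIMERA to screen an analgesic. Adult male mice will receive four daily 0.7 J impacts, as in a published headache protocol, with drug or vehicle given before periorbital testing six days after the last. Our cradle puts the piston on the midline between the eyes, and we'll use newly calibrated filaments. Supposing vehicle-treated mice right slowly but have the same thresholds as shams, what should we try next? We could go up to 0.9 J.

Your plan borrows the strength and number of blows, but takes their location from your own equipment. When an outcome depends on where a stimulus arrives, the full dose can produce an obvious general reaction while barely engaging the pathway of interest. The general reaction then persuades everyone that delivery was fine.

Slow righting would be that reassurance for you. It reflects loss of consciousness, which can occur without measurable trigeminal sensitization. Between the eyes is well forward of bregma, so you risk having no allodynia for the drug to reverse, and harder hits could add injury without supplying any.

Try moving the contact point first. At your energy and schedule, bregma impacts produce a clear threshold drop, while those about 5 mm forward leave thresholds near sham, although they land closer to the tested skin and delay righting similarly. This rests on little data, and the reason is unsettled.

Stay at 0.7 J, reposition the head using external landmarks, and check the spot with an inked piston. Run shams, your present position and a bregma group as the positive control. A drop confined to bregma would point to placement. Confirm it with grimace scores around day five before spending any drug.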